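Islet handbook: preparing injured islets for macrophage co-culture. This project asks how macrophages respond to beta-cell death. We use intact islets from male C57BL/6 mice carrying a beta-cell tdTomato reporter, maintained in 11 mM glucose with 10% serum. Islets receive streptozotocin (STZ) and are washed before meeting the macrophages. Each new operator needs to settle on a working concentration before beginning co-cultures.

1. Rest islets for 24–48 hours so that isolation damage subsides.
2. Give 70–100 islets each vehicle or 0.5, 1.0 or 1.5 mM freshly dissolved STZ for 16 hours. GLUT2 uptake does not guarantee selectivity: expect beta-specific loss around 1 mM but almost complete killing of every type at 1.5 mM. These are provisional figures from one laboratory.
3. Include 1.5 mM with 10 micromolar olaparib, present from three hours beforehand. Rescue argues against poor handling.
4. Photograph the islets, because dispersal hides disintegration.
5. Trypsinize and add back the supernatant, which holds shed dead cells.
6. Run flow cytometry with counting beads to check recovery and a viability dye that outshines beta-cell autofluorescence.
7. Exclude debris. Leave dead cells untyped, since they lose tdTomato.
8. For each type, divide its living percentage of all cells, dead included, by the vehicle equivalent.
9. Accept a dose that lowers beta survival while non-beta survival stays near one. If both decline, reduce it.

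Validate cytokine substitutes likewise, because they also kill both populations.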